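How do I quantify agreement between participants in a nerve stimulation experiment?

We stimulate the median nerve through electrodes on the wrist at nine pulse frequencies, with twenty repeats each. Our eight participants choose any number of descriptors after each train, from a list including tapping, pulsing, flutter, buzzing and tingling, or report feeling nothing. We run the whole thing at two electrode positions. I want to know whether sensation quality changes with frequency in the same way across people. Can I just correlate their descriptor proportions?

People often choose different descriptors for the same stimulus, even when each uses their own choices consistently. If one participant switches from "flutter" to "buzzing" at the frequency where another switches from "tapping" to "tingling," your correlation can be near zero despite their matching transitions. Removing each descriptor's baseline won't rescue it, as the switches involve separate columns.

What you should correlate is each person's set of distances between frequencies.

1. Discard the unfelt trials. Compute a frequency-by-descriptor table of proportions for each participant at each electrode position.
2. Apply PCA to each table, with centering and no standardization, and keep enough components for 95% of the variance. This merges related descriptors but has little influence on the outcome.
3. Get the Euclidean distance between every two frequencies: d(a,b) = √Σₖ(sₐₖ − sᵦₖ)², where s is the score on component k. This is the essential step, because it no longer matters which descriptors changed.
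4. Divide each matrix by its largest entry, then average each participant's two positions.
5. Take the 36 entries above the diagonal. Including the diagonal would flatter your result.
6. Compute Pearson's r for all 28 participant pairs and report the mean. Give your descriptor correlation too, labeled as vocabulary overlap.

For uncertainty, use a leave-one-participant-out jackknife, since those pairs aren't independent. For a null distribution, repeatedly reorder each person's frequencies, applying the same shuffle to rows and columns. To see whether an outlier is merely noisy, correlate distances from random halves of their trials and estimate reliability as 2r/(1+r).

Do look at the heat maps. If everyone separates slow trains from fast ones, that alone can yield a high correlation, so rerun within each range. Also regress distances on frequency differences, and on any amplitude differences, to examine whether intensity could explain them.

A high value means people find the same frequencies relatively alike, though their actual sensations could differ. Supporting evidence is still limited, and direct dissimilarity ratings would give you a useful check.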